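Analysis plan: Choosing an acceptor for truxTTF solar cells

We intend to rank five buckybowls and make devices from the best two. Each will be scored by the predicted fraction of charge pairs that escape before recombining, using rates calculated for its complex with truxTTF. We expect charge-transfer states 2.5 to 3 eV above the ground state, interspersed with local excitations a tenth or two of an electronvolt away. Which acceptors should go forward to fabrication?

The ranking depends on recombination couplings, so we will examine those first. For truxTTF with a buckybowl, two-state fragment charge difference (FCD) can yield recombination rates a thousand to ten thousand times those from multistate FCD, with much smaller changes in separation. We suspect that the pairwise treatment inflates couplings by ignoring adjacent excitations, although the multistate treatment may instead undershoot. Some states are unaffected, and outcomes are inconsistent across laboratories, so each candidate needs its own check in place of a shared correction factor.

One calculation per complex will feed three analyses: two-state FCD, multistate FCD, and multistate FCD with four further states. For the multistate analyses, we will diagonalize the donor-minus-acceptor charge matrix covering the ground state and all low-lying excitations. Eigenvalues near 0 and ±2 will define neutral and charge-transfer blocks. Transforming the Hamiltonian and rediagonalizing inside those blocks leaves the couplings between them.

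We will publish all three rankings. Acceptors placing in the top two throughout will advance, and the multistate ranking will fill any remaining place.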